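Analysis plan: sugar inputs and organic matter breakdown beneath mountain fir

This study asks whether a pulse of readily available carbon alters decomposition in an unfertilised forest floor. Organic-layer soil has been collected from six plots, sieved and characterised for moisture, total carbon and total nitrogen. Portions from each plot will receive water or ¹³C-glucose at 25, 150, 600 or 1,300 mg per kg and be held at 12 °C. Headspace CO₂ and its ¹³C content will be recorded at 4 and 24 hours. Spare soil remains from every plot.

Native respiration and gross nitrogen mineralisation will be joint primary outcomes. Respiration alone could misjudge even the sign of the response, because microbes fed glucose may respire less native carbon while attacking more organic matter to obtain nitrogen. Net ammonium change cannot reveal this, since ammonium is consumed as it forms.

Each gas jar, controls included, will therefore have three moisture-matched companions for ¹⁵N pool dilution. These will receive the same treatment plus evenly mixed ¹⁵NH₄Cl (99 atom%, about 3 mg N per kg), kept low to avoid damping the response. They will be harvested at 0, 4 and 24 hours. From each, 10 g will be shaken for one hour with 50 mL of 1 M KCl and filtered. Ammonium will be collected on acid traps by about three days of MgO diffusion, then analysed for amount and ¹⁵N.

The two outcomes will be calculated as follows:

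Native CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).

Gross mineralisation = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

Here A is atom% ¹³C, M is ammonium-N per soil mass, E is its ¹⁵N atom% excess and t is elapsed time. For an unchanged pool, we will use (M/t) × ln(E₀/Eₜ).

Priming will be reported for each element as amended minus control, paired by plot. Two increases will support faster decomposition, and two decreases will support slower decomposition. Lower native respiration with higher mineralisation will be reported as decoupling and will not count as evidence of slowing.

A pilot at the highest dose will show whether ammonium depletion requires shorter intervals. Rates for 0–4 and 4–24 hours will be compared, because the calculation assumes constant rates without recycling of label.

Prior evidence is limited, so decoupling will be tested at each dose. Higher mineralisation will be treated as suggestive, since microbial turnover or selective use of nitrogen-rich compounds could contribute. We will draw no conclusions about long-term carbon storage.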